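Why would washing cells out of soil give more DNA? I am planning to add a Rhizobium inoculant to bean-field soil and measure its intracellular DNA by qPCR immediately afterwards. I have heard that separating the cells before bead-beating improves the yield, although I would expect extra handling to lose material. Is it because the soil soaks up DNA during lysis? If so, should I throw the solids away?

Nobody has pinned down the cause. Particles might bind DNA as it leaves the cells, but the washes and spins themselves could be responsible instead.

What happens is clearer. Averaged across soil, compost, sludge and sediment, lysing only the separated cells recovers a few times more intracellular DNA from freshly added bacteria than lysing the washed sample whole. In soil, compost and sludge, though, a procedure with different washes that returns the solids does better still. So don't discard yours on the strength of the binding idea. Leaving solids out is the default for sediment, where an alkaline, organic-poor type is known to give almost nothing when they go back in.

For your soil, do all centrifugation at 4 °C. Give 200 mg a 5-minute wash in 1800 µL of PBS with 5 mM EDTA, spin for 10 minutes at 500×g, and save the liquid. Give the solids 5 minutes in 200 µL of 0.125% trypsin, followed by 5 more after adding 50 µL of 0.125% trypsin inhibitor. Repeat the slow spin and add this liquid to the first. Spin the pool for 30 minutes at 10,000×g. Finally, bead-beat the resulting pellet together with the soil solids and purify the DNA.

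You will still miss much of the DNA. The advantage is also established only for newly added cells extracted with NucleoSpin Soil, and reports from different groups conflict, so try it on your own soil. Prepare triplicates of the pellet with solids, the pellet without them, and soil lysed whole. Wash the whole-soil aliquots beforehand, or extracellular DNA will flatter their yield. Run native 16S qPCR on each extract and on a dilution to spot inhibition.

If a separated preparation comes out ahead, take the better one into your bean experiment. If whole lysis matches or beats both, stay with it.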